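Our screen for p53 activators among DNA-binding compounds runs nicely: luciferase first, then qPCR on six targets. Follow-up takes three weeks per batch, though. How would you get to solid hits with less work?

I'd put a p53-dependence filter before the qPCR and cut the panel to two targets, so fewer compounds reach the slow step. Intercalators that evict histones can raise both readouts without p53. That may not hold in every system, so check yours.

1. Retest hits at five or six closely spaced doses in matched wild-type and p53-null reporter cells, with viability alongside. Nutlin and etoposide (DNA damage without histone eviction) should work only in the wild type. Drop hits with similar absolute increases in both, but keep bell-shaped curves, since DNA binders often block transcription at high doses.
2. Group the survivors by scaffold and advance the best two or three of each.
3. Measure CDKN1A and MDM2 in both lines at one dose and time, around 8 hours, using direct-lysis RT-qPCR in 96-well plates to skip RNA extraction. Solid hits lose induction in the nulls. Keep two reference genes, as these compounds can shift them.
4. Save the six-target panel for finalists, adding γH2AX staining if you need to know whether they act through DNA damage.

Before switching, reanalyse your previous batches using only those two genes. If you recover the same hits, you've validated the smaller panel without an experiment, though those hits still need the p53-null test. If not, choose the pair that best predicts your full panel.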